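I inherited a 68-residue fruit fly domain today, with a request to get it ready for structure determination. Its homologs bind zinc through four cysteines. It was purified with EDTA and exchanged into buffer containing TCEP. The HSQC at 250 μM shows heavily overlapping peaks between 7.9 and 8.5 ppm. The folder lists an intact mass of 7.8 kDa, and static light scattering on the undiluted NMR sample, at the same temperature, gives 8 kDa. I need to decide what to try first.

Can I take the narrow dispersion at face value? I could not if folded molecules were sticking together, because large particles lose their core signals and display only their mobile stretches. That is when dilution to about 20 μM and a CHAPS titration are worth the instrument time. But the scattering gives a monomer mass in the very sample that produced the spectrum, and it is especially sensitive to large particles. I will treat this protein as unfolded and look for the ordinary causes.

Missing zinc is my leading candidate, since EDTA could have stripped it during purification.

1. I will check that the cysteines are reduced. That means desalting a small portion and running Ellman's assay promptly, since leftover TCEP would react with the reagent. If disulfides have formed, I will reduce them again.
2. I will exchange an aliquot into a chelator-free buffer near pH 7 with fresh TCEP, avoiding phosphate because it precipitates zinc. Then I will record a reference HSQC at the present protein concentration.
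3. I will add zinc chloride in small portions to slightly over one equivalent, checking the pH because metal binding releases protons from thiols.
4. I will record after each addition. Dispersed peaks growing as the central ones fade would indicate folding. I will compare the final count with 68 minus the prolines minus one.
5. If nothing changes, I will try expression with added zinc and purification without EDTA.
6. If that also fails, I will check the boundaries against the homologs and extend the construct to include any missing conserved residues.

I will request carbon-labeled material once I have a stable sample with a dispersed, nearly complete spectrum.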